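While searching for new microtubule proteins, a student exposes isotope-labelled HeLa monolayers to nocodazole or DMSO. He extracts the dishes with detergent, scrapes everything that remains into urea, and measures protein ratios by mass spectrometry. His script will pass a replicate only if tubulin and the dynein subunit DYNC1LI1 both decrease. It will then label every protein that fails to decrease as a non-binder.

1. The scraped material includes nuclei, so what does each ratio measure?

It measures net redistribution across everything retained. The underlying change equals the amount gained by nuclei and other insoluble structures minus the amount released from microtubules. Nocodazole moves DYNC1LI1 to the nuclear envelope, where it survives extraction, so its signal can rise while tubulin drops. Dynactin, BICD2 and LIS1 tend to rise with it.

2. How should he rewrite the script?

It should pass replicates on depletion of tubulin plus EML4 or MAP4, since the present rule could discard successful experiments. It should never scale the data to dynein. Decreases should be flagged as candidate microtubule association, and increases as possible relocation, especially across a complex. The non-binder label must go, because relocation can mask loss and weak binders wash away.

3. How can he establish where a rising protein went?

He should image it in DMSO and nocodazole, each before and after extraction, examining the nuclear rim first. The destination is partly inferred for dynein's partners, and the response may depend on cell type and cell-cycle stage.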